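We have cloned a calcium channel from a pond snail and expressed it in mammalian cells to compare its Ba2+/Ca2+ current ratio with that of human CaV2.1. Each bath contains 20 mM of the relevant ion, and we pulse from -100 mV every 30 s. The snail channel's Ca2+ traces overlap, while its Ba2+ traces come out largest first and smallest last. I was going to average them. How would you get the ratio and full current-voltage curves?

Put a 50 ms step to -200 mV immediately before every test pulse, and see whether the Ba2+ traces then overlap. Averaging a shrinking current gives a ratio that depends on how many pulses you delivered. It also leaves the late steps of an ascending curve too small, probably shifting the peak and activation midpoint negative.

In Trichoplax CaV2, such decay persists through 60 s rests at -100 mV but stops with this prepulse. Similar decay has been reported in snail neurons. The mechanism is unknown and the settings may not be optimal, so validate them on your clone as follows.

1. Program a short baseline at -100 mV, the prepulse, a direct jump to the test voltage, and a return to -100 mV. Try 200 ms test steps, making sure the current has time to peak.
2. In each ion, repeat a +10 mV step with and without the prepulse. Graph amplitude against pulse number. You want the Ba2+ series to level out and the Ca2+ series to be unaffected. Follow the leak throughout, as seals can suffer at -200 mV.
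3. Without the prepulse, double the interval. If that removes the decline, suspect ordinary accumulated inactivation.
4. Record in a bath that has contained only Ba2+ as the carrier, to exclude anomalous mole fraction effects from leftover Ca2+.
5. If the prepulse works, collect curves from about -50 to +80 mV. Keep 30 s between sweeps, shortening this only if repeated responses remain equal.
6. For solution switches, start with cells carrying roughly 100 pA in Ca2+, so that the larger Ba2+ current causes little voltage error.
7. Apply the identical prepulse to both channels in both ions. Divide each cell's maximal Ba2+ current by its maximal Ca2+ current.

If the decline survives the prepulse or appears in Ca2+ too, look for a different cause.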